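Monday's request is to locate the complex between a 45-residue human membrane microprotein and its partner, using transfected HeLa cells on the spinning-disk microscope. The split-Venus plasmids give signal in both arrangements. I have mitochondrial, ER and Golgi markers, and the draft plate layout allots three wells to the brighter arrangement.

Three wells will not settle this. Either Venus piece outweighs the microprotein and might shut it out of one organelle while another still shines. I am redrawing the plate so that each arrangement meets each marker, giving six wells plus controls. I also want the microprotein tagged at its other end, and a DNA dilution series, since position and abundance can both shift localization. I cannot predict whether this pair is affected. Should the wells disagree, I will record each outcome and stain for the endogenous protein before ruling anywhere out.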